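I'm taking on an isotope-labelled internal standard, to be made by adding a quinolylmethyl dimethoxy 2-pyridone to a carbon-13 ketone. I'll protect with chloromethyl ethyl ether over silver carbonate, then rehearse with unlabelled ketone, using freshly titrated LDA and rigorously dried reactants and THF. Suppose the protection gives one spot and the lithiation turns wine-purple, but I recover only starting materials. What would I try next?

Wet solvent or dead base would be the standard diagnosis, but the drying and titration make both unlikely. What I wouldn't have established is the structure going in. I'd have assigned it from a rule of thumb, using a reagent unlike those behind the rule. Where two atoms compete, a change in reaction pathway can swap the winner, and the trouble may surface only at a later step.

Here the rule is that silver gives O-alkylation, and the outsider is a chloromethyl ether, whose oxocarbenium character may be what upsets it. One spot would suggest one isomer without saying which. Purple would suggest an anion without saying that it adds. I could waste weeks on bases and temperatures, and then waste the labelled ketone.

Methoxy pyridones can give solely the N-ethoxymethyl compound with silver carbonate, and that isomer can colour normally while giving no adduct, presumably because the anion is overstabilised. The precedent is narrow, so I'd first find the protecting group's methylene carbon: about 91 ppm on oxygen, or 71–78 on nitrogen. HMBC correlations to both carbons flanking nitrogen would confirm the latter.

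If so, I'd redo the protection on fresh pyridone, avoiding the less polar solvents that tend to favour nitrogen. I'd use dry DMF at 0.3 M, 2 equivalents of DIPEA and 3 of the carcinogenic chloride, for 3 hours in the hood, which can give about 4:1 O:N. Then I'd rehearse with purified O-ether, allowing 90 minutes with 1.2 equivalents of LDA at −78 °C and 5 hours with ketone.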